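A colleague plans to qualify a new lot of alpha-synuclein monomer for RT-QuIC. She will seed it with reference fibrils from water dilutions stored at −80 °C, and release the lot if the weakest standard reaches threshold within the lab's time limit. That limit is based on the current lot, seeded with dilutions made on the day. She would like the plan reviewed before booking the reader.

Checking against the historical limit is routine, but here it changes the seed's freezing history along with the monomer. Water-diluted recombinant fibrils seed markedly faster after one freeze and thaw in at least one such assay, and weak standards shift most. A sluggish lot could therefore pass and go on to miss weak samples. A blanket time allowance cannot fix a shift that varies with dose.

She should make one fresh dilution series, seed both lots from it on one plate with unseeded controls, and base release on that comparison.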